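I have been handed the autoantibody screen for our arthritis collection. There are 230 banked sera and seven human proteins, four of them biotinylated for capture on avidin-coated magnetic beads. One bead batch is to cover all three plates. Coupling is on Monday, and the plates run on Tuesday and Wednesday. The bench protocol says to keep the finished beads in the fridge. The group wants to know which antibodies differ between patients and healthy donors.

My first thought is whether the last plate will see the same reagent as the first. When coupled beads spend weeks or months at 4°C, less stable proteins can change, and biotinylated antigens on avidin are particularly prone to it. Some signals climb while others sink, so scaling a whole plate does not help. For a job of that length I would freeze single-run aliquots at −80°C straight after preparation.

These beads, though, will be two days old when I finish. That is far inside the working limit of a month in the fridge, even allowing that the limit is only a rule of thumb. Freezing would add a validation run without gaining me anything. I will follow the bench protocol.

1. On Monday I will couple, load and block the beads, then suspend each region in our storage buffer of PBS at pH 7.4, 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide.
2. I will count each region. Three 96-well plates at 500 beads per well, with a quarter extra for pipetting, come to 180,000 beads per region.
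3. The tubes will go into a dark box at 4°C.
4. I will spread patients and healthy donors evenly across the plates, leaving room for blanks and a positive serum dilution series.
5. Each morning I will resuspend the stocks thoroughly and pool enough for that day. I want at least 30 beads read per region in each well.
6. I will put freshly thawed control serum on all three plates and check that each antigen agrees across them within its linear range, as I would for any assay.

Once those checks pass, I can compare the groups antigen by antigen, allowing for plate and for testing seven antigens. If someone asks for another round months from now, I will couple a new batch for it.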